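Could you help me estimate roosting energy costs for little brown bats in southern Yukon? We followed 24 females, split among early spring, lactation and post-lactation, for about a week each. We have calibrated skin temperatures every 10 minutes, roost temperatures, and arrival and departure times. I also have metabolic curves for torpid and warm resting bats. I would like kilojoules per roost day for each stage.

Your budget depends most on which curve each interval gets, since staying warm in a cool roost costs many times more than torpor. Northern bats can read cold for days, even at departure. Thresholds based on modal or pre-emergence temperature would therefore charge torpid hours at the warm rate, particularly outside lactation.

1. Set each female's threshold 3°C below the 80th percentile of her entire valid record.
2. Verify on her plot that this percentile represents warm skin, which takes more than about 20% warm readings. Flag thresholds in the twenties and extended cold periods labeled normal.
3. Mark two or more consecutive readings under the threshold as torpid.
4. Apply the appropriate curve at roost temperature. Sum from final arrival to departure, or midnight to midnight without a flight, excluding days missing over an hour.
5. Retain flagged females, noting that their torpor times are lower bounds and their costs probably overestimates.
6. Recalculate without them, with the 90th percentile and with other margins, and report the spread.

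The threshold is unvalidated, and firming it up requires simultaneous metabolic or core temperature measurements.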